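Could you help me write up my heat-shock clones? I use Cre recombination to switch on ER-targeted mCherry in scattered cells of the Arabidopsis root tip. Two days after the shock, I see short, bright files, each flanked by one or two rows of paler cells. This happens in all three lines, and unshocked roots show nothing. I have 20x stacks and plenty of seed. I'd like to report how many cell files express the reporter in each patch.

Hold off on including the pale rows. Your bright clones may be making some free mCherry alongside the ER form, and the free protein can spread through plasmodesmata. That would widen patches in every line while leaving unshocked roots blank.

Start by repeating the induction and imaging at high magnification. Use thin optical sections through the pale cells' nuclei, and let the bright files saturate if necessary. The deciding feature is the nucleus. A dark one, outlined by a ring and accompanied by a network, indicates ER protein. One that is filled, together with the cytoplasm, indicates free protein. Treat glow that runs across walls as likely optical spillover.

Next, check whether the free signal weakens with distance from each clone, which would point to movement. Count only files with clear ER labeling, remembering that daughters inherit protein. List the others as probably receiving mCherry, without ruling out weak expression.

Nobody has established how far this halo reaches, so don't simply subtract a row. Validate your widths with an ER-targeted CFP version imaged at comparable sensitivity.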